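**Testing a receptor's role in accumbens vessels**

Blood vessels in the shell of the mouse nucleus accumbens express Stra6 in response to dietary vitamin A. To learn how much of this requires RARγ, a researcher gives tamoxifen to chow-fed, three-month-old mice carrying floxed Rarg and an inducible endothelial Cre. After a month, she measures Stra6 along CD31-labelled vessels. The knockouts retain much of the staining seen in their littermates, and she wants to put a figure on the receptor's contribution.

These mice may understate it. Chow induced Stra6 before deletion, and such expression can survive for weeks, imitating receptor independence. She should withhold, delete, and then restore. Feed both genotypes vitamin A-free diet from embryonic day 14, starting with the dams and monitoring health. Give tamoxifen at four weeks, restore 14,000 IU/kg vitamin A at five to recover control expression, and collect at six. Dependence of induction is 1 − (knockout gain / control gain), with each gain measured above still-depleted mice of that genotype. Evidence is limited, so verify deletion, low baselines and control recovery.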